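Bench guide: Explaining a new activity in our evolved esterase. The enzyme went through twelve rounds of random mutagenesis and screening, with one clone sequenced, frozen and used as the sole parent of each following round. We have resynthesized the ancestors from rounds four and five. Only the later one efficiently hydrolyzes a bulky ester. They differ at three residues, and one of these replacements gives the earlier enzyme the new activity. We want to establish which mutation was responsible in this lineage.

Timing becomes doubtful when ancestors are inferred from a thin sample of their descendants, because a residue gained several times later can be projected back onto a branch where it never arose. These ancestors, however, were sequenced when they existed, and one was the sole parent of the other. All three replacements are known to have occurred in that interval. Ordinary mutagenesis can therefore settle the question, with no homolog search.

1. Match both synthetic genes to the archived sequence records. This catches ordering and labeling mistakes before they cost any assay time.

2. Make the three single mutants and three double mutants in the round-four gene. Together with the two ancestors, these cover all eight combinations, including each single reversion of the round-five enzyme.

3. Express and purify all eight under matching conditions, and determine their concentrations. A screen can reward higher expression, which must be distinguished from better catalysis.

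4. Determine kcat/Km on the original and bulky esters with replicate preparations. Include blanks without enzyme, because esters also hydrolyze spontaneously.

5. Calculate the candidate's fold effect in each of the four backgrounds formed by the other two sites. Similar effects suggest that it acts independently, whereas differences beyond assay error point to an interaction.

6. Examine the round-five enzyme with the candidate reverted. Loss of activity shows that the replacement is necessary there, as well as sufficient in the parent. Retained activity means that the other changes also deserve credit.

7. If the forward and reverse tests agree, state that this mutation caused the gain between rounds four and five. Cite the archive for when it happened and the kinetics for what it did. No qualification about sequence sampling is needed, because the order of events was recorded directly.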